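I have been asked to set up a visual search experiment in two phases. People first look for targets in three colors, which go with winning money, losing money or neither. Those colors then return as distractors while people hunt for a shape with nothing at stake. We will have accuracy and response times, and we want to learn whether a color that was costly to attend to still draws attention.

I should attach the loss to correct responses and score errors and timeouts as zero throughout. Loss hits get −10¢ with probability 0.8 and +10¢ otherwise, gain hits get the reverse, and neutral hits get nothing. Fining misses more heavily would make finding the loss color profitable. It is also unnecessary, since people told only that they can win or lose largely carry on answering. To absorb their somewhat lower accuracy, I'll always show whichever color has the fewest hits. Finally, I'll ask what drove their payoffs, because deliberate skipping predicts loss capture, especially in those naming color.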